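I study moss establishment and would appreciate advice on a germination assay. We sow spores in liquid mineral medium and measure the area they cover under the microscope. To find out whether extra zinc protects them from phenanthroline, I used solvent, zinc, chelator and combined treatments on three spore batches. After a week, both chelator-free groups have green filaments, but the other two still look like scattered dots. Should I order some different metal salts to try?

The usual approach is to score coverage with the chemicals still present, but that gives the same low reading for spores that have died and spores that are waiting to germinate. Zinc could have changed how many of your dots are alive.

Before ordering anything, record the current coverage. Transfer all four treatments to ordinary mineral medium without phenanthroline or extra zinc. Collect floating spores by gentle centrifugation and return them to their own wells, using the same procedure everywhere, then check for losses.

Measure again after about four days, extending this to a week or more if germination is slow. At both readings, subtract the chelator-only area fraction from the combined-treatment value, and make sure that added area is filament growth.

If zinc pulls ahead only after transfer, it preserved the spores' ability to germinate. Equal germination suggests reversible inhibition, so increase the chelator. If both stay inactive, reduce the dose or duration.

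This reasoning comes from limited evidence in chytrid fungi, so check a range of chelator doses in your moss.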